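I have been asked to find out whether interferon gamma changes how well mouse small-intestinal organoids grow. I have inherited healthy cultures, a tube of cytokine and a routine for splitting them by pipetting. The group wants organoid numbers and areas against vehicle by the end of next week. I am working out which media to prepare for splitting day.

My first feed must be cytokine-free. Adding IFNγ then would save a step, but freshly broken fragments establish poorly even at 0.25 ng/mL, and I would mistake that for slower growth. Vehicle wells never experience that combination, so normalizing won't help.

Ninety minutes of recovery should suffice. That timing comes from one laboratory, so I'll pilot immediate against delayed dosing, each with vehicle. For the main plate, I'll wait 24 hours, count, then dose. I'll withdraw IFNγ after four days, because five can reduce stem cells, and measure on day 6.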